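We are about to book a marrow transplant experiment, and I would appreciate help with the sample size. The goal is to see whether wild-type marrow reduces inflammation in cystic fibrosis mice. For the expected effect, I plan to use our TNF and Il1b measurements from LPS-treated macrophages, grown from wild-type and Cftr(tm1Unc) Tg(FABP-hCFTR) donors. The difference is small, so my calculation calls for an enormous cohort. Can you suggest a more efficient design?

Change the model before recalculating. Macrophages from that line express human CFTR from the transgene meant to correct only the intestine. You could be replacing CFTR-expressing macrophages with other CFTR-expressing macrophages, which no cohort size can fix. Your small difference does not show that CFTR matters little, although masking by the transgene has yet to be demonstrated directly.

Start a new pilot with transgene-free Cftr-null mice and wild-type littermates. Should intestinal blockage be prohibitive, use LysM-Cre myeloid deletion, include Cre-matched controls, and quantify the deletion.

Before stimulating, test DNase-treated RNA from the differentiated cells for both the disrupted mouse region and human CFTR. Control the assays with wild-type macrophages, human epithelial cells known to express CFTR, and reactions omitting reverse transcriptase. Add any leftover RNA from your first pilot to see what those cells expressed. Follow with a protein check using an antibody that detects both species.

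Then remeasure TNF and Il1b. Use those results to judge whether transplantation is worthwhile, and size it from the intended in vivo outcome in the verified model.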